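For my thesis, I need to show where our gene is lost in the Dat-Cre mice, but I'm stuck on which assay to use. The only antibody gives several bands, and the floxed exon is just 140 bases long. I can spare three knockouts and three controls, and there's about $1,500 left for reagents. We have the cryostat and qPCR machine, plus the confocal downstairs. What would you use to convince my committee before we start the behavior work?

I'd use exon-specific RT-qPCR and a deletion PCR on brain punches. Together they show regional loss within your budget, without relying on that antibody.

1. Freeze all six brains fresh and save one hemisphere of each. From the other, cut 200 to 300 micron cryostat sections and punch the substantia nigra, VTA, striatum and cortex, locating them by TH staining of neighboring thin sections.
2. Extract DNA and RNA, and run PCR across both loxP sites. Expect the deleted band in knockout midbrain. Finding it in cortex and tail suggests germline recombination.
3. Run RT-qPCR with one primer inside the floxed exon, since the remaining transcript may persist. Include two reference genes, plus Th to check dissection consistency.
4. Sequence the shortened cDNA. Losing exactly 140 coding bases should shift the frame.

Expect only a partial drop if neighboring cells also express the gene. In that case, or if your committee wants cellular resolution, use BaseScope against the floxed exon on the saved hemispheres, with TH labeling. The exon is too short for standard RNAscope. Get a quote first, because a custom probe plus kit could exceed $1,500, though sharing a kit may make it affordable.

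Agree on this plan with your committee before collecting tissue, and include Cre-only controls in the behavior work, since Dat-Cre knock-ins can alter dopamine handling.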